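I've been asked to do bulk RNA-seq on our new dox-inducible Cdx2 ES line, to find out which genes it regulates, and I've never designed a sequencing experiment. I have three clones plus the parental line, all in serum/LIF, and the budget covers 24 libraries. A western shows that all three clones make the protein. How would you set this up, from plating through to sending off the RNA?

I'd run all four lines with and without dox at 6, 24 and 48 hours, making 24 libraries. The clones are your replicates, the parental line reveals dox effects, and the early point enriches for direct targets.

1. Pilot the dox dose, starting around 1 µg/ml. Stain for Cdx2 to confirm uniform induction by 6 hours, since a western hides nonresponding cells. If induction is slow, use 12 hours.
2. Test for mycoplasma, remove any feeders, and use tetracycline-free serum.
3. Plate about 100,000 cells per gelatinized six-well plate well in serum/LIF, adjusting to stay below 80% confluence. Include spare wells.
4. Add dox the next day, and refresh all media daily.
5. Lyse treated and untreated wells together, directly in the dish, and freeze at minus 80°C.
6. Extract on columns with DNase, mixing conditions across batches. Aim for a RIN above 8, and confirm Cdx2 induction by qPCR.
7. Send about 500 ng each on dry ice, keeping a backup. Request stranded poly(A) libraries, prepared together, at 25 to 30 million reads each.

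In DESeq2, compare dox with no dox at each time, including clone in the model. If the clones induce very differently, I'd instead use one time point with three independent platings of all four lines, with and without dox.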